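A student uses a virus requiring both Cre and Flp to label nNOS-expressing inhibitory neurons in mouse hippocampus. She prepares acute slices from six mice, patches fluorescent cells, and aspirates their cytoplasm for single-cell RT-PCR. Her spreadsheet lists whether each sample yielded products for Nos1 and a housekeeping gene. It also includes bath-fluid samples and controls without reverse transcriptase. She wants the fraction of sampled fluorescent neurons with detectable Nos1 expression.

**Question 1. Most people would start by dividing the Nos1-positive cells by all successfully sampled fluorescent cells. Is that appropriate here?**

Yes, it is. Such a ratio can mislead when nNOS is detected with an antibody in tissue fixed with 4% paraformaldehyde. That treatment probably masks epitopes, so cells containing the protein can appear negative and the virus seems less specific than it is. Brief fixation in 1% paraformaldehyde helps in that setting. This student collected RNA from living cells, however. Her measurement involves neither fixative nor antibody, so she can use the ordinary calculation on the data she has.

**Question 2. How should she get from the spreadsheet to a result?**

First, she should confirm that the bath-fluid samples and the controls without reverse transcriptase are blank, since products there would suggest contamination or amplification of genomic DNA. Second, she should exclude samples in which the housekeeping gene failed, applying that rule regardless of the Nos1 result. Third, she should score the remaining cells as positive only if they yielded the expected Nos1 product. Fourth, she should calculate 100 × Nos1-positive cells / all accepted fluorescent cells for each mouse. Finally, she should report the six percentages with their cell counts, mean and spread, treating the mouse as the unit of replication.

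**Question 3. What can she conclude, and what should she check if the fraction is low?**

She can state how often Nos1 transcript was detected among the labeled neurons she patched. Harvesting captures only part of a cell's RNA, so scarce transcripts can be missed. If the fraction is low, she should test the assay's sensitivity with diluted hippocampal RNA and look for reporter expression in injected mice lacking either recombinase. A comparison of fixatives would explain nothing about these samples, because they were never fixed.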